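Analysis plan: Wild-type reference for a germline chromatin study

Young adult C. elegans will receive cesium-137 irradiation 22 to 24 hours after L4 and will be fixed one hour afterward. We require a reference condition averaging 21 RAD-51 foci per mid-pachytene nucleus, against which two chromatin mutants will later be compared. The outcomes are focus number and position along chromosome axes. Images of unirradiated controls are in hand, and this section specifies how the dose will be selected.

Select the dose from direct focus counts, beginning with (21 − 5) / 0.7, or about 23 Gy. Plan on approximately 12 foci at 10 Gy and 25 at 30 Gy. Conventional break yields would indicate about 10 Gy, but they predict three times the roughly 0.7 foci gained per Gy.

Because this slope has one laboratory behind it and mixed support elsewhere, verify it at 0, 10, 20, 30 and 45 Gy. Analyze a minimum of six gonads per dose from two biological replicates, excluding apoptotic nuclei. Use deconvolved stacks with 0.2 micrometer sections, and score tracks as length divided by mean focus diameter. Interpolate to 21 foci and validate that dose in a separate cohort.

Report the share of foci in the outer thirds of traced axes, normally near 80%. Favor doses no higher than 30 Gy, since 60 Gy or more erases this enrichment and would confound the position outcome.

Calibrate each mutant separately, as it may show more foci at the same dose. Do not present any count as a number of breaks.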